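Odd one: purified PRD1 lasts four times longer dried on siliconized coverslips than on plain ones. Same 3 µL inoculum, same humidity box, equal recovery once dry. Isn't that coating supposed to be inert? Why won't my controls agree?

My best bet is that the coating changes how far the drop spreads, so both controls could be right. Siliconized glass is fairly inert chemically, but it repels water. Your 3 µL beads up and leaves a compact, thick deposit, where salts and residual organics can shelter the phage. On plain glass it spreads into a thin, exposed film. The same inoculum therefore gives different PFU per mm² wetted, and denser virus deposits tend to stay infectious longer, though this needs checking for PRD1. Equal recovery once dry fits this, since it shows only that the initial losses match.

Two other causes are worth considering:

- Phage may bind more tightly to plain glass as the deposit ages, so falling recovery looks like inactivation. Eluting with protein, such as 3% beef extract, should narrow the gap. Be cautious with detergents because PRD1 has an internal membrane.
- Plain glass may be mildly damaging through leached alkali or manufacturing residue. Washing and thoroughly rinsing it, or changing brands, should help, although cleaning also changes spreading.

Test geometry first. Photograph the drops beside a scale and divide PFU applied by wetted area. To match densities, confine the drop on plain glass within a small hydrophobic ring matching the siliconized footprint, and include a ringed siliconized control. If survival then matches, spreading is your explanation. If it doesn't, try the washed glass. The ring also slows drying, so include a tenfold dilution in the same buffer on each surface to vary density at the same footprint.

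If a gap remains, compare both surfaces using your usual inoculum with and without 0.1% BSA. Photograph the deposits, note the drying times, and sample triplicates at dryness and at a time when the gap is normally clear. Measure both plaques and genomes by qPCR in the same eluates.

If genomes and plaques fall together on plain glass, suspect retention. If genomes hold steady while plaques fall, the inactivation is real. Without qPCR, try a second, longer elution of the spent coverslips. BSA closing the gap would fit sheltering, though it also blocks binding.

Should the difference persist at matched density, treat these as two distinct surfaces and choose one, from a single lot, as your reference. Start the decay clock when each is actually dry, because the beaded drop will take longer.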